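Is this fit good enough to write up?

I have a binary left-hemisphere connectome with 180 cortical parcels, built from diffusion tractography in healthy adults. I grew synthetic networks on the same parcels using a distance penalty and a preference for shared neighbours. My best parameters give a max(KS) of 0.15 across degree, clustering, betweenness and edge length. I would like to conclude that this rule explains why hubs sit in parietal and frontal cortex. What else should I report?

Best answer: Report how many real long connections you reproduce, because 0.15 says little about them. When edges are swapped for others of similar length, max(KS) rises more for short edges, probably because they close many triangles and so govern clustering. Yet swapping long edges does more to relocate hubs. Your fit could therefore look good while missing nearly every long connection.

Divide the edges into those under 30 mm, 30–90 mm and over 90 mm. In each band, calculate recovery as shared edges divided by empirical edges, along with the fraction of generated edges absent from the data. Then take the Spearman correlation between model and empirical degree across your 180 parcels.

For a yardstick, compute max(KS) and degree correlation between pairs of your participants at the same parcellation and density. Your model should reach their range on both. If long-edge recovery and degree correlation are near zero, drop the hub claim and say only that the rule approximates the network's distributions.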